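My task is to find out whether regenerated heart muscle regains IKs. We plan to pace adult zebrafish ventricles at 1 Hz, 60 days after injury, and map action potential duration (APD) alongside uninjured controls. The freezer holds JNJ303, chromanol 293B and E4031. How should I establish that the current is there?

Any drug test infers a current from a response, and responses can arise through other processes that move the same readout. Long exposure to an autophagy blocker can alter reporter spots even in cells incapable of autophagy, possibly through side effects.

I could similarly declare IKs restored in muscle that lacks it. At 10 µM, JNJ303 prolongs zebrafish APD80 by about 16% while barely blocking zebrafish Kv7.1/KCNE1, so that response is probably off-target.

I'll use 100 µM chromanol, which does block the channel, starting with uninjured hearts and time-matched controls. To credit IKs, I'll require a longer APD80 − APD25, and greater prolongation when chromanol is added after 30 minutes in 10 µM E4031, kept on to block IKr. JNJ303 detectably meets neither requirement.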